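Have you ever wondered why the most plentiful ingredient is the last one we test? Microbiologists add strong phosphate to hold broth mildly acidic while they study how organic acids affect growth. Alone it can seem innocent, yet it can turn an acid that encourages growth into one that inhibits, possibly through the extra ionic strength.

Sugar chemists have similar trouble with pyridine, their standard solvent for making phosphate links. Surrounded by so much of it, a reactive sugar can bond to the solvent and be lost. They switch to lutidine, which does the same job but is too bulky to attack readily. In each case, sheer quantity gives a background material an unintended influence.

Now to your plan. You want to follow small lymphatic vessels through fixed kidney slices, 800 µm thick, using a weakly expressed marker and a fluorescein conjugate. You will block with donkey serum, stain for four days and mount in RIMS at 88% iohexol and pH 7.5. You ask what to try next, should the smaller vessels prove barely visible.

I would start with what you have most of. Iohexol is your phosphate or pyridine, present to match refractive index but also bathing every dye molecule. If it costs you signal, continuous vessels will seem to end, and you could spend weeks adjusting a sound stain.

In fact, iohexol does dim fluorescein and other xanthene dyes, and higher concentrations dim them more. We don't know why. Don't copy the chemists by reaching for a close relative, because media with other iodinated contrast agents lose signal too.

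Instead, cut the iohexol and let different solutes supply the missing index. For 10 mL of OPTIClear, dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol and 3.2 g iohexol in a little water, set pH 7–8 with hydrochloric acid, and top up. Give washed slices six hours at 37 °C. It won't abolish the dimming, and experience comes mostly from brain, so compare it with RIMS on spare kidney at identical settings, down to your deepest vessels.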